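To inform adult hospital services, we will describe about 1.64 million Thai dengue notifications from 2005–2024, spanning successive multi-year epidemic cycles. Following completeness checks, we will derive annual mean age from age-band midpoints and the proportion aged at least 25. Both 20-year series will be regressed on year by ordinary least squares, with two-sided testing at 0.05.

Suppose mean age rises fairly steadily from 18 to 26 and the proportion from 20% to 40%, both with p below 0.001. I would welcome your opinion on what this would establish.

Each regression rests on 20 annual values, and epidemic cycles could correlate neighbouring residuals, making the ordinary standard errors too small. That would matter for a marginal trend, or for a record covering only one upswing. Here the rise is large and continues fairly steadily through successive cycles. As a rough illustration, scatter of one year around the mean-age line would put the slope about ten standard errors from zero, so even doubling the standard error would leave it convincing. The exact p-values may be optimistic, but the conclusion would hold.

The two measures also agree, and the proportion aged at least 25 does not depend on the midpoint approximation.

The results would establish a substantial, sustained shift of notified Thai dengue towards older ages between 2005 and 2024. Mean age rose by about 0.4 years annually, and the share aged at least 25 doubled, gaining about one percentage point a year. With that group now making up two in five notifications, adult services warrant a larger place in dengue planning.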